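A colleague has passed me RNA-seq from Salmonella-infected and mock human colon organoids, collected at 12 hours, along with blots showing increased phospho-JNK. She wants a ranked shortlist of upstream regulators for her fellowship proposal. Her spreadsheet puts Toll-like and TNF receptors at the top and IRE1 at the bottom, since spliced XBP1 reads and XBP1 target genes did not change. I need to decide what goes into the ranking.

These reads cannot put IRE1 last. Its route to JNK runs through phosphorylation and TRAF2, with no need for RNA cleavage. The spliced junction, however, appears only after ligation by RTCB, and that protein can dwindle during infection. The target genes sit downstream of the same junction, so I really have one negative observation about a different output.

Before ranking, I'll request infected and mock organoids at 1, 4, 8 and 24 hours, for RNA and for protein preserved with phosphatase inhibitors. The earliest sample matters because phosphorylation may fade. At each time I want (phospho-Ser724 IRE1/total IRE1) in infected organoids divided by the equivalent mock ratio, plus RTCB protein and phospho/total JNK.

An increase that repeats beyond replicate scatter makes IRE1 active in my table, with splicing recorded as a separate result. It moves to the top if independent knockdowns eliminate the band and reduce JNK activation, a necessary test because her receptors also activate JNK.

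The evidence rests mainly on one cell line model, and other labs' experience is uneven, so our organoids need this direct check. Meanwhile, I'll mark IRE1 as unresolved.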